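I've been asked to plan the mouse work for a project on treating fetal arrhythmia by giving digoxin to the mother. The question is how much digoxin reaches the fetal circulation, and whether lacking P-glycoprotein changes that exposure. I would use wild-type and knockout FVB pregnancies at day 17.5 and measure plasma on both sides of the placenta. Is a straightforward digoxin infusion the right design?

I should infuse digoxin and measure its fetal-to-maternal plasma ratio, just as proposed.

The occasion for avoiding digoxin is when it stands in for placental P-glycoprotein activity in general. In FVB mice approaching term, its fetal ratio is much the same with or without the pump, whereas paclitaxel's rises several-fold on deletion. Someone using digoxin to grade the pump would rate it too low.

My project, though, concerns exposure to digoxin itself. If the genotypes differ very little, that is a real answer about the medicine we care about, whatever route it takes across the placenta. Substituting another compound would tell me nothing direct about how much digoxin a fetus receives.

I'll use 230 µM digoxin at 1.0 µL/h subcutaneously for 72 hours, beginning on day 14.5 in both groups. Knockout females will be paired with knockout males so that their placentas lack the pump. On day 17.5 I'll collect both plasmas and report the concentrations and their ratio as fetal digoxin exposure.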